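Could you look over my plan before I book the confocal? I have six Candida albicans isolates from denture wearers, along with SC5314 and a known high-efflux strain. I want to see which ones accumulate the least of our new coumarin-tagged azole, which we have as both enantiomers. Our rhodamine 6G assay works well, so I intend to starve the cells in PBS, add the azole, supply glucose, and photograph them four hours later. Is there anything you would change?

Load the azole into cells growing in YPAD, and shorten the exposure to about two hours. In PBS, this type of probe can leave susceptible cells as dark as high-efflux cells, and glucose does not rescue the signal. All six isolates could therefore look resistant. The likely reason is that visible accumulation requires growth, when cells are making ergosterol.

1. Dilute overnight cultures of the isolates and both controls 1:50 into YPAD. Shake for two hours at 30 °C.
2. Add probe straight to each culture at 1 µM and continue for two hours. Bring in PBS only to wash and mount the cells.
3. Adjust to the lowest dose that clearly labels SC5314. A dose of 10 µM stains sooner but can saturate within a couple of hours.
4. Follow both enantiomers over time in SC5314, and compare isolates before the two curves separate. The probe is still an antifungal, and the potent form can drive up its own uptake after roughly two and a half hours, probably by making membranes leaky. Use the weaker form for any later localization images.
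5. Keep the microscope settings fixed. For each image, subtract mean background from mean cell intensity, then average over independent experiments.
6. Accept an isolate as dark only when SC5314 is labeled in that same run, usually in an endoplasmic reticulum pattern.
7. Check dark isolates for efflux with your existing assay: starve in PBS, load rhodamine, add glucose, and follow the fading. Measure minimum inhibitory concentrations too, because brightness is not a reliable guide to them.

The evidence for the medium effect is qualitative and narrow, and the growth and membrane explanations are inferences. You can check the effect with your own probe by imaging both controls in PBS, PBS with 2% glucose, and YPAD before committing the isolates.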